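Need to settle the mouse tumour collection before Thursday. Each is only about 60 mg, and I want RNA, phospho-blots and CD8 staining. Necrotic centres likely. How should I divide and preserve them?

I'd fix a central slice for CD8 and snap-freeze the viable rim as two pieces, aiming for about 20 mg for histology, 20 mg for protein and 10 mg for RNA, allowing for some necrosis.

Take one mouse at a time, with tubes already labelled. Cut a 2 mm slice through the middle on a chilled dish, keeping the margin intact. Trim soft, pale necrotic material from the remaining ends and get them into liquid nitrogen within a minute or two, protein first because phosphorylation changes quickly. Store at -80°C.

Fix the slice flat in 10% neutral buffered formalin for 24 hours at room temperature, then move it to 70% ethanol for paraffin embedding. Someone will need to do that transfer on Friday. Use a paraffin-validated mouse CD8 antibody such as D4W2Z, and an adjacent H&E to exclude necrosis from counts. If your antibody is 53-6.7, freeze the slice in OCT instead.

Homogenise the protein piece straight from frozen in about 200 µl cold RIPA with protease and phosphatase inhibitors. Put the RNA piece frozen into 1 ml TRIzol, or collect it in RNAlater if nitrogen handling is awkward.

For very small or mostly necrotic tumours, keep the slice and freeze all remaining viable tissue together. Pulverising it frozen and splitting the powder gives well-matched RNA and protein.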